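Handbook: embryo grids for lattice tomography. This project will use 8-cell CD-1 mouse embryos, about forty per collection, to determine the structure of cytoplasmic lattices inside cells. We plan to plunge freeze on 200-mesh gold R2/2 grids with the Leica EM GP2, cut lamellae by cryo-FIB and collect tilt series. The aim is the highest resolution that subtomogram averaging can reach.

1. Freeze isolated blastomeres in 2.33% each of DMSO and ethylene glycol, prepared as follows. They vitrify reliably without the whole-embryo 7.5%.
2. Remove the zona, trypsinize briefly, wash and pipette apart, because separated cells yield more lamellae per embryo.
3. Equilibrate in KSOM with 1.75% each, then 2.33% each, for 3 minutes apiece. Stopping at 1.75% leaves crystalline ice.
4. Spread the cells, since crowding hinders vitrification. Blot for 6 seconds and plunge.
5. Expect better contrast than from intact embryos. Reduced cryoprotectant probably helps, though hardware and milling could explain much of that. Mill automatically.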